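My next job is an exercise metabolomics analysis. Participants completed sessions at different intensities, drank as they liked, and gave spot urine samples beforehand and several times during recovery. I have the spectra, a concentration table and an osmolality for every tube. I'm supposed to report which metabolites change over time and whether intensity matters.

My reflex is to divide by osmolality, but free drinking gives me pause. If urine goes from 750 to 150 mOsm/kg, a signal that never moved comes out five times higher. If harder sessions made people thirstier, I'd manufacture an intensity effect too.

So the raw values come first. Are the peaks real in the thinnest samples? I'll look at the fits and tally unquantifiable results by time and intensity, since good baselines prove little. Widespread failures mean dropping the metabolite or narrowing its comparisons. Scattered low values stay in, flagged, and nondetects get censored, never replaced with a constant.

Does each metabolite actually dilute? I want a log-log slope against osmolality of roughly one. I'll look within groups too, because a true recovery increase could hide that relationship. Lacking a validated boundary, I must judge from confidence intervals and assay precision. Flat metabolites get documented and examined undivided.

Only the survivors become log(concentration/osmolality). I'll revisit any that shadow 1/osmolality, especially as spot samples give me no excreted amounts to check against.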